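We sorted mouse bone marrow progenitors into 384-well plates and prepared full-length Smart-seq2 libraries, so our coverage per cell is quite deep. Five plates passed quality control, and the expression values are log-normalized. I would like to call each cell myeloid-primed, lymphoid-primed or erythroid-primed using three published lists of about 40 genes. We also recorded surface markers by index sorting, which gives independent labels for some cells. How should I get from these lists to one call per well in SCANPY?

Start with Adjusted Neighborhood Scoring. Deep coverage does not rescue score_genes, because its uppermost expression bin still mixes genes of very different abundance. The mismatched controls give each list a different baseline, potentially pushing neighboring progenitor states into one call.

1. Merge all five plates and sort genes by mean expression.
2. Delete markers ranked in the top 50, since they lack suitable controls.
3. For each list, set its genes aside and compute rolling averages across 100 consecutive remaining gene means.
4. Pair each marker with the window closest to its mean.
5. Score each well by averaging, across markers, the marker's expression minus its window's mean expression in that well. The largest score supplies the call.

Use your index labels to compare the balanced accuracy of these calls with ten-fold cross-validated logistic regression on the same scores. If regression does much better, the scales remain mismatched. If both do poorly, improve the lists, since borrowed signatures may not transfer well. Retain the scores themselves, because priming is gradual.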